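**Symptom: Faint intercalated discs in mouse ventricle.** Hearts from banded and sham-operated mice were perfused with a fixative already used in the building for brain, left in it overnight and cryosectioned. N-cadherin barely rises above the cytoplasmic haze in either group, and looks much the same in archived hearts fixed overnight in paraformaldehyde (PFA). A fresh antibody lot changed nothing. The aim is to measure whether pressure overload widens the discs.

**Likely cause:** Check whether the fixative is glyoxal with acetic acid. In heart, even 0.8% acid can cut N-cadherin signal-to-noise roughly sixfold. Matching overnight PFA is no reassurance, because both can stain poorly.

**Remedy:** Fix fresh hearts in plain 3% glyoxal, made from 3.75 mL of 40% stock and 46.25 mL PBS. Leave out acetic acid and ethanol, and record the pH. Perfuse the left ventricle with PBS and then fixative, and immerse overnight at 4°C. Wash, cryoprotect in 15% and then 30% sucrose overnight each, freeze and section. Permeabilize for one hour in PBS with 0.5% Triton X-100 and 0.2% Tween-20 before blocking and staining.

**Confirmation:** Draw intensity profiles across discs and divide peaks by valleys. The supporting evidence is limited, so compare with both 15-minute and overnight PFA before committing the cohort. If the old recipe was 9% glyoxal/8% acetic acid, also inspect eosin-stained sections for gaps between fibers. That mixture shrinks muscle, so do not trust dimensions measured in those hearts.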